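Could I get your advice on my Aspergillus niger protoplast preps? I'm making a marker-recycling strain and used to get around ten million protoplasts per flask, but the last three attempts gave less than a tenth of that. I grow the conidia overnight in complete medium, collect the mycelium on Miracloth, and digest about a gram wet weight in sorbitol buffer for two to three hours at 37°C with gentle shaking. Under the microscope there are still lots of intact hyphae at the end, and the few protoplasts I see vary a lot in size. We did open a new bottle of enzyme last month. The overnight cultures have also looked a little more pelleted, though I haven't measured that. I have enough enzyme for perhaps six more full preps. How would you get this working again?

My first suspect is the new enzyme, since lots vary considerably, followed by the pellets, whose interiors resist digestion. Variable protoplast size is normal and tells you little.

You can separate the two for less than one prep's worth of enzyme. Grow your usual culture alongside a young, dispersed one, using fresh conidia at about two million per mL for 12 to 14 hours at 30°C. Digest 100 mg of each in a tenth of your usual volume, at normal and double enzyme concentration. Add old or borrowed enzyme as a control if available, and count hourly for four hours.

If the young mycelium works, change the culture. If doubling helps both, or only the control enzyme works, increase the dose or replace the bottle. Check that it is the same product and activity as before, too. If everything fails, remake the buffer with about 1.2 M sorbitol at pH 5.6 to 5.8, rinse the mycelium in it before digestion, and try 30°C. Swollen protoplasts and empty ghosts would point to osmotic lysis. VinoTaste Pro and Yatalase are established alternatives if you need another enzyme.

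Meanwhile, don't discard a low-yield prep. A million protoplasts in 100 µL can be enough for one transformation, especially with an AMA1 plasmid. Count before and after filtering as well, since undigested mycelium traps them.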